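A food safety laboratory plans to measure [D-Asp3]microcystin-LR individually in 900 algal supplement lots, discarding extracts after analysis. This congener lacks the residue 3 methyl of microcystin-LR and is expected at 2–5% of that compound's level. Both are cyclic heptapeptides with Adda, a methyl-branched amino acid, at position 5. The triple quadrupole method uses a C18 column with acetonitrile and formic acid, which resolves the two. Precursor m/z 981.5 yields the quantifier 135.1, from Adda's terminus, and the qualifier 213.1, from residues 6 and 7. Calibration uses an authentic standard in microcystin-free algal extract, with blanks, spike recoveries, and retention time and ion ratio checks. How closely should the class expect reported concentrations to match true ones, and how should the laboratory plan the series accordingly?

The answer depends on whether anything else in a real supplement could pass as this congener. Ion suppression and extraction losses could bias the result, but matrix calibration and spike recoveries address them reasonably well. Microcystin-LR is far more abundant, but it is fourteen mass units heavier and chromatographically resolved, so it is an unlikely source of the signal.

Other molecules lacking one methyl are harder to dismiss, since all share the precursor mass. Loss at residue 7 would shift the 213 fragment to 199, and loss from Adda's methoxy group would shift 135 to 121. Substantial interference from either should disturb the ion ratio. However, neither monitored fragment contains residue 3. An isomer missing a methyl from Adda's backbone, outside the terminal fragment, would retain both transitions, as could one altered at residue 1 or 2. Its ion ratio might be almost identical.

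That leaves retention time as the only safeguard, and resolving the target from microcystin-LR does not establish resolution from its own isomers. Blanks and spikes would look excellent regardless, because microcystin-free extract lacks the accompanying congeners. With the target at only 2–5% of the main toxin, a coeluting isomer at a similar trace level would roughly double the result. I cannot tell whether these lots contain one, but cyanobacteria commonly make mixtures of close variants, so the risk is credible. Discarding the extracts would prevent checking them afterwards.

The class should therefore expect good precision, but treat the concentrations as possible overestimates, perhaps severalfold in some lots, even when every quality check passes. I am confident about this blind spot and uncertain about its size.

Before starting the 900, the laboratory should examine a dozen or so naturally contaminated lots from different sources, using a separation with different selectivity and full fragment spectra against the standard. Fragments containing residues 3 and 4 can help locate the missing methyl. If the peak is pure and concentrations agree, the series can run as drafted. If it splits, the laboratory should adopt the resolving method first.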